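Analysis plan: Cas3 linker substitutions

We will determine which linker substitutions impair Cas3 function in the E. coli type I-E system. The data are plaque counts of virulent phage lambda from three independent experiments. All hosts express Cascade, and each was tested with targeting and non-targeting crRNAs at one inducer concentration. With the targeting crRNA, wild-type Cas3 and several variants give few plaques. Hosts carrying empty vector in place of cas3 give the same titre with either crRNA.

The natural first choice is to compare efficiency of plating across variants, and we will use it. That comparison fails when Cascade binding protects cells by itself, as type I-F1 Cascade can against M13. An inactive nuclease then resembles wild type, and degradation must be tested by plasmid transformation against a Cascade-only baseline. Here, the empty-vector hosts contain targeting Cascade and remain fully susceptible. Protection therefore requires Cas3, and no replacement assay is needed.

For each host, we will calculate titre as plaques divided by the product of plated volume and dilution. Efficiency of plating will be the targeting titre divided by the matched non-targeting titre. We will take logarithms, compare each variant with wild type within the same experiment, and report mean differences with confidence intervals. Plates without plaques will be reported as detection limits.

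Variants that protect like wild type will be described as functional at this expression level. Intermediate variants will be called impaired, and those matching empty vector will be reported as giving no detectable protection.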